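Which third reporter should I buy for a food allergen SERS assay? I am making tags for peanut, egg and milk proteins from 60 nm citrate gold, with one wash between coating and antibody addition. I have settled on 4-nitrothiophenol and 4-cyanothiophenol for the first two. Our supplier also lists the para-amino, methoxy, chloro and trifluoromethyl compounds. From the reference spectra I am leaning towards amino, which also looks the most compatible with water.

Try trifluoromethyl, with chloro as the fallback. Amino is likely to precipitate your gold before the antibody goes in.

Citrate gold stays dispersed through its negative charge, which falls as thiols displace citrate. Electron-withdrawing substituents limit that loss, whereas donors cause aggregation even when they are polar. Withdrawing groups may favour binding as charged thiolate, although that explanation is unproven.

1. Rank your candidates by the Hammett constant σp. The order is nitro (0.78), cyano (0.66), trifluoromethyl (0.54), chloro (0.23), methoxy (−0.27) and amino (−0.66). Expect failure below roughly −0.2.
2. Take the highest-ranked compounds that you can distinguish. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ separate well. Record single-tag spectra to check trifluoromethyl against nitro, and try chloro if they overlap too much.
3. Make each tag freshly. Buffer 1 mL of colloid, containing 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5. Add 2 µL of 2 mM reporter in acetonitrile. Include dithiobis(succinimidyl propionate) now if you want covalent antibody attachment.
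4. Vortex and rotate for five minutes at room temperature. Spin for ten minutes at about 5,500 rpm, adjusted for your rotor, and resuspend in 1 mL of 2 mM borate. Treat an uncoated sample identically.
5. Judge stability after resuspension, because a marginal coating can look fine until it is spun. The tag should be red and match the control's absorbance near 539 nm. Violet liquid or black sediment means failure. Prefer zeta potentials nearest the uncoated value of about −50 mV.

Particle sizing alone misses aggregates that have settled, and drying for electron microscopy creates new ones, so neither replaces step 5. The ranking rests on few compounds under one set of conditions, so repeat that check whenever you change dose, pH or particle size.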